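A neuroscientist would naturally assume that brief, cold fixation leaves isolated nerve terminals as they were. Yet formaldehyde clumps them in suspension, probably because its reversible reactions keep joining particles, and they look too large.

In fruit flies, fixation erases thin protrusions from certain clock neurons, probably because slender membranes are poorly stabilised. The overall branching looks fine, but counts read low. In both cases, the preservative changes the very feature being measured.

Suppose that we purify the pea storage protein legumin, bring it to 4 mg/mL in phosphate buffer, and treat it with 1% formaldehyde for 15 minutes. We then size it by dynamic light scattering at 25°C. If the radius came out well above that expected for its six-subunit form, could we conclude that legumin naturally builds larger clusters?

Native size is being judged from treated material alone, although chemistry that immobilises soft objects can also join or reshape them.

| Material | Measurement | Error |
|---|---|---|
| Suspended terminals | Size | Too high |
| Fly neurons | Protrusion count | Too low |
| Dissolved legumin | Radius | Possibly too high |

The terminals are the closer match, since they too can collide. The clusters could be artificial, although with a different, more dilute protein this remains a suspicion.

At 8-10 mg/mL, the 1% formaldehyde used on cells can aggregate purified proteins and disrupt assemblies within 10 minutes. The cross-linker BS³ at 1-10 mM leaves their X-ray scattering essentially unchanged for up to an hour. For legumin, try 0.5 mM for 30 minutes and quench with 20-50 mM Tris. If formaldehyde is essential, use 0.1% for at most 20 minutes. Measure untreated legumin alongside, and believe in the clusters only if they appear there too.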